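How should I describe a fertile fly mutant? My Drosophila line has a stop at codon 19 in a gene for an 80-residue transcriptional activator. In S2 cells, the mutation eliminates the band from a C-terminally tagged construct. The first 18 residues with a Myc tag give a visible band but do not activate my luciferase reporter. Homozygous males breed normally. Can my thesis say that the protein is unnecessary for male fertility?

For now, say, "Males with a stop at codon 19 showed no detectable fertility defect, but residual peptide activity has not been excluded." Myc makes your fragment more than half as long again. The fusion could be dead while the peptide in your flies does the whole job, unseen by an antibody against a tag it never acquires. Support for this possibility is slim and gives no estimate of its frequency, so check your own allele.

The decisive comparison is between the exact mutant, with nothing attached to its peptide, and a construct that cannot make any product. Remove every in-frame start for the latter, since removing just the first may leave a shorter protein. Transfect both alongside wild type and empty vector, and normalize for transfection efficiency. Divide (null − mutant) by (null − wild type). An answer approaching one means activation persists, and one approaching zero supports its loss.

Then test males carrying a true null. Normal fertility would justify your claim under those conditions. If their fertility falls, see whether the untagged fragment restores it.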